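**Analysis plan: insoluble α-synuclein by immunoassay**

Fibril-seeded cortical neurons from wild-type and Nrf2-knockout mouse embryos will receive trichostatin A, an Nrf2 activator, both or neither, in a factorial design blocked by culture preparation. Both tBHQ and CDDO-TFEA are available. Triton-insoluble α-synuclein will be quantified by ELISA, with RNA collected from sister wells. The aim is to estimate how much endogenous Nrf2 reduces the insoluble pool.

The activator will be fixed before outcomes are examined. Following 8-hour titrations, doses will be paired by astrocyte Srxn1 induction, and any that raise Jun in astrocyte-free neurons or reduce their 24–48-hour survival will be rejected. We anticipate selecting 250 nM CDDO-TFEA. Target induction alone will not qualify a compound, since tBHQ can achieve it after de-repression without lowering α-synuclein, possibly owing to oxidative stress. The primary test will compare the two-drug interaction between genotypes. An unchanged ELISA signal accompanied by elevated Jun will be classed as inconclusive and prompt a change of activator.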